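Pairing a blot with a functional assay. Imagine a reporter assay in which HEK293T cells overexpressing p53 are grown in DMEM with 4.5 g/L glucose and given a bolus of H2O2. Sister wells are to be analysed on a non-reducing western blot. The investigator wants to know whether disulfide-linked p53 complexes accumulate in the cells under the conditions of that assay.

When the aim is to make such complexes with a peroxide bolus, these cells need low-glucose culture, because high glucose gives no clear signal. Here, however, the question concerns an assay that is itself run in high glucose, and changing the medium would describe different cells. Keep the sister wells at 4.5 g/L, match the assay's dose and timing, and include untreated wells and a 15-minute diamide control. If diamide gives reducible high-mass bands and peroxide does not, conclude that complexes do not detectably accumulate under the assay's conditions.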